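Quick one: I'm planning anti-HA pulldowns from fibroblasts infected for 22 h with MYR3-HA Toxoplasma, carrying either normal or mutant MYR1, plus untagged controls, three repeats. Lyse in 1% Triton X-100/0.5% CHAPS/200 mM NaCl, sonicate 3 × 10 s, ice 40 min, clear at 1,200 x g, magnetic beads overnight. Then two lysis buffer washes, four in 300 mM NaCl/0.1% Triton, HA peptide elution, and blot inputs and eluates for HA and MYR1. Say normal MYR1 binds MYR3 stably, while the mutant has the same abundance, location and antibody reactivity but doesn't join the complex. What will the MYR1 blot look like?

Anti-HA beads capture MYR3-HA along with whatever stays attached through lysis and washing. Triton and CHAPS dissolve the bilayer, the 300 mM salt washes remove weakly stuck proteins, and HA peptide releases the bait while leaving most bead-bound background behind. A stable MYR1–MYR3 complex should survive those conditions.

With such a gentle clearing spin, I did wonder whether MYR1 could ride along on leftover pieces of vacuole membrane, which the untagged control wouldn't reveal. That would need membrane patches to survive sonication, a night in 1% Triton plus CHAPS, and six washes, so any contribution should be small. Your mutant also checks for it, because it sits in the same membrane at the same abundance and would be carried along equally. Shared membrane couldn't produce a difference between the two forms.

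So expect MYR1 at similar strength in all the inputs, a clear MYR1 signal in the eluate from MYR3-HA parasites with normal MYR1, and little or none in the mutant eluate, which should look much like the untagged control. MYR1 is normally cleaved, so the band will be whichever fragment your antibody recognises. The HA blot should show comparable MYR3 recovery from both tagged lines and none from the untagged one, with the same pattern across all three repeats.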